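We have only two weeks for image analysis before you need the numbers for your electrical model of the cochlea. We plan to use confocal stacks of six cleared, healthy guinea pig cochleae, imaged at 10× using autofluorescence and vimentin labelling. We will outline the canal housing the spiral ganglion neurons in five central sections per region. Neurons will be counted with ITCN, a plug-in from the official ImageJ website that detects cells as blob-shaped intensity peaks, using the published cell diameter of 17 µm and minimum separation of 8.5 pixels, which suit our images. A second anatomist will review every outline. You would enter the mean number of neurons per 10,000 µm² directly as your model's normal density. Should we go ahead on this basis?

What ITCN records is a list of bright blobs of about the expected size. Those become neurons by assumption, then a density through division by the outlined area, and finally an absolute input to my model. Any consistent counting bias would pass straight through, with no comparison group to cancel it.

The area seems secure, since the bony canal has a clear boundary and a second anatomist will review it. Sampling also seems adequate. Five nearby sections are not independent, but with six cochleae, a 10 percent spread between specimens would give a standard error near 4 percent. Clearing can shrink tissue, although the fact that a 17 µm diameter suits these images argues against gross distortion.

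That leaves whether one peak equals one neuron, which nobody is checking. Autofluorescence is not specific to neurons, and vimentin labels satellite cells, Schwann cells and connective tissue. Bright patches between neurons can therefore be counted, a cell with a bright rim and dark nucleus can yield several peaks, and dim or touching neurons can be missed. Suitable size and spacing settings do not establish cell identity, and there is no reason for these errors to balance.

Would a wrong answer be obvious? A 17 µm circle covers about 227 µm², so 18 neurons per 10,000 µm² would fill 41 percent of the canal, and 24 would fill 54 percent. Both look believable, yet they differ by a third. The same bias in all six cochleae would also produce reassuringly tight error bars. I consider a material error quite plausible, with overcounting somewhat likelier, but cannot size it from the settings.

I would not enter the automated mean until it has been calibrated. Have an anatomist, blind to the ITCN marks, count neurons in one randomly chosen section per region from each cochlea. Use that comparison to correct a consistent bias, or count manually if the disagreement is erratic. Two weeks is enough for this.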